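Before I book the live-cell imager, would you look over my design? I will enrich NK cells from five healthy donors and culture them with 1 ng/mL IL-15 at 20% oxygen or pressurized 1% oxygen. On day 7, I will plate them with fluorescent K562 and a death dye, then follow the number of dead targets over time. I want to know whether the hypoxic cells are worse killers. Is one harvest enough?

Most people would start with one harvest at the end of the week, and for your experiment that is the right choice. A week-long culture misleads when someone looks for reduced CD107a and IFN-γ in whole PBMCs, where the suppression seen on day 3 has vanished by day 7. You are recording actual target death caused by enriched NK cells. Their killing deficit in low-dose IL-15 appears by day 3 and is still there on day 7, even though degranulation is normal by then. An extra early harvest is unnecessary.

On day 7, count viable NK cells from each arm and plate two per K562 cell, so that unequal growth during culture does not change the effector dose. Add target-only wells to track spontaneous death. Image both arms at 20% oxygen for up to 48 hours, correct for spontaneous death, and compare the curves within each donor. You should expect less killing from the hypoxic cultures. Book the imager for days 7 through 9 and run the experiment as designed.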